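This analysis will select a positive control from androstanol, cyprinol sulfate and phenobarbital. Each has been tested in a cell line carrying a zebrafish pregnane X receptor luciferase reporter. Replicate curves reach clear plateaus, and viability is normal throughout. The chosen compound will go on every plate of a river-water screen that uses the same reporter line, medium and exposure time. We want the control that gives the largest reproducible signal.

Reporter maxima can mislead when they are used to predict enzyme induction in primary zebrafish hepatocytes. There, millimolar phenobarbital can outperform a stronger reporter agonist such as androstanol, possibly because liver cells clear steroids and bile salts. Our control will be used in the very assay that generated the curves, so the reporter maximum is the quantity we need. We will rank by it directly.

We will normalize each well to its plate's vehicle mean and fit response = baseline + (maximum − baseline) × C^n/(EC50^n + C^n). Here C is concentration, EC50 is the half-maximal concentration and n is the Hill slope. We will report each maximum with a confidence interval based on independent runs.

The compound with the highest maximum will be selected. If the leaders cannot be distinguished, we will take the one that varies least between plates. Its working concentration will be the lowest that lies securely on the plateau. This choice requires no hepatocyte experiment or allowance for hepatic clearance.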